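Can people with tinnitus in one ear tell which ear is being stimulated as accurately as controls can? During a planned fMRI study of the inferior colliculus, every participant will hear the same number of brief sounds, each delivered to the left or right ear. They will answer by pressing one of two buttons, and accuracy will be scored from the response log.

The right analysis follows from tracing how each number is produced.

1. Start with a colliculus response. It is an average over voxels selected inside a boundary, so it depends on the images, the boundary and the selection rule. In one-sided tinnitus, a larger response in patients under personal outlines and per-condition selection can lose significance under a template and fixed selection. That is why claims about response size call for varying those two choices separately.

2. Trace an accuracy score in the same way. A trial supplies the ear stimulated and the button pressed. Score it as 1 if they match and 0 otherwise, deciding beforehand that missed answers count as errors.

3. For a person with k correct answers in n trials, accuracy is a = k/n. Both k and n come from the log. Neither contains a voxel value, so every possible outline and voxel rule gives exactly the same a.

4. Trials from one listener share that listener's ability and attention. The independent unit is therefore the person, and each contributes one score.

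5. Calculate the mean score m and sample variance v in each group of N people. Using P for patients and C for controls, the difference is D = mP − mC.

6. The groups are independent, so the variances of their means add. The standard error is SE = √(vP/NP + vC/NC).

7. The 95% confidence interval is D ± t × SE, where t is the critical value for Welch's degrees of freedom. If scores crowd near perfect accuracy, use a binomial mixed model with a random intercept for each participant instead.

Nothing between the button press and the interval requires locating the colliculus. Run the usual behavioural comparison once, and report the accuracy difference with its interval.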